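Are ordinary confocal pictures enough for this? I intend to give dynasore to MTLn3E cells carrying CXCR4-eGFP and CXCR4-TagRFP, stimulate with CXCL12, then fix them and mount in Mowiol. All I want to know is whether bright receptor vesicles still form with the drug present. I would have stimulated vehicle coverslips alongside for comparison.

Yes, they are enough. Dynasore treatment does leave a diffuse green and red glow in this preparation. That matters when people measure donor lifetimes, because the apparent lifetime falls steeply and is mistaken for strong FRET.

You are only asking whether bright vesicles form, and those remain clearly visible above the glow. Acquire both sets of coverslips with the same settings and look for distinct puncta inside the cells. Vesicles can still appear under dynasore, so take them seriously if you see them. Keep the drug and score your intensity images as planned.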